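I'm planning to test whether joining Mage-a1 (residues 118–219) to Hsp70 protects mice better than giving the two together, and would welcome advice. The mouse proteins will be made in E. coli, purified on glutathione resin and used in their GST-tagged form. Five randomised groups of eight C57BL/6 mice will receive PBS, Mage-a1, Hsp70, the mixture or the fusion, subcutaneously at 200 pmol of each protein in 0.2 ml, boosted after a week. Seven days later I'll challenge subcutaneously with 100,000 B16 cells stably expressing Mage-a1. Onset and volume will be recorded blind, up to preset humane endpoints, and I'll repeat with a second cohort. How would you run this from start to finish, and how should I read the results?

Run it as planned, with fusion versus mixture as the prespecified primary comparison. Later onset and slower growth with the fusion in both cohorts would show that it protects better.

Purify the proteins in parallel, check integrity, concentration and endotoxin, and confirm Mage-a1 expression in the cells. Vaccinate on days 0 and 7, challenge the opposite flank on day 14, and measure every two or three days, taking volume as length × width²/2. Compare tumour-free survival by log-rank test stratified by cohort, and growth with a mixed model. The single-protein groups show what each component achieves alone. A nonsignificant result with sixteen mice per group would still allow a modest advantage.

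Could GST or bacterial carryover mimic protection? The tumour has no GST for tag-specific immunity to attack, and innate stimulation should largely subside in the week before challenge. The mixture also shares the purification route and contains twice as much GST, while Hsp70 alone would reveal general nonspecific protection. Neither is a likely explanation for the fusion winning, so keep the tags.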